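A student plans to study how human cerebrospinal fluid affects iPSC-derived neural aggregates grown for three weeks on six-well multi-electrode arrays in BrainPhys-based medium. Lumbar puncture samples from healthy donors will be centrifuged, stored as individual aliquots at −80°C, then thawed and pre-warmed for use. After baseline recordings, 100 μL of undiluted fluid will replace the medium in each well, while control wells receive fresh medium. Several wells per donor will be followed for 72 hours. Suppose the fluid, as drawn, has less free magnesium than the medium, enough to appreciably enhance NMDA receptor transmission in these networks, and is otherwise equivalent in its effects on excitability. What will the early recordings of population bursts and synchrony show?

Magnesium blocks NMDA receptor channels near resting potential, so lowering it strengthens the recurrent excitation that recruits neurons into bursts. Freezing would matter if it erased the magnesium difference or introduced a comparable opposing effect. A single thaw from −80°C can damage some labile proteins, but it leaves magnesium essentially unchanged, and the fluid was cleared of cells that could otherwise burst and release their contents. The disturbance of changing the liquid is shared by the control wells.

Early recordings should therefore show stronger, probably more frequent population bursts and greater synchrony in cerebrospinal fluid than in fresh medium, with the difference appearing within minutes to hours as handling effects settle.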